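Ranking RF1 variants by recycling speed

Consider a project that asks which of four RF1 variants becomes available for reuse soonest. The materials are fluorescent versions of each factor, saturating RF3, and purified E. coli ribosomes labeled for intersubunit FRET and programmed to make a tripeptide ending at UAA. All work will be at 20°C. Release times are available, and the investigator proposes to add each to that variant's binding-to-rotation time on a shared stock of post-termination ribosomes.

This sum omits the largest term. With wild-type RF1 under these conditions, about 30 s separates initial binding from rotation, although release takes only half a second. Post-termination ribosomes bypass the extra wait and cannot reveal whether a variant changes it.

For each variant, begin with ribosomes that hold peptidyl-tRNA, record for six minutes, and measure from the first RF1 arrival to rotation. Keep the temperature identical throughout, because warming to 30°C cuts the delay to around a second. Rank the variants by this mean interval plus their subsequent departure time.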